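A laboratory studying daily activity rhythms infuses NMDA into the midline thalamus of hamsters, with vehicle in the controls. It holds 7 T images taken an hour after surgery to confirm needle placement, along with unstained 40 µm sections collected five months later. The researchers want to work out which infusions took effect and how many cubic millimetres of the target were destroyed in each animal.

Begin with geometry. A slice represents its area times the sampling interval d, so V = d × ΣA. What V means depends on what creates the outline.

T2 brightness reflects water. NMDA provokes oedema quickly, whereas vehicle provokes very little. At 7 T, the one-hour outline is already sharp and at its widest, so a large V distinguishes an effective infusion from a failure.

However, much swollen tissue survives. Thus V(bright) = k × V(lesion), where k averages around five but differs severalfold between animals. Dividing by five cannot recover an individual lesion.

Cresyl violet marks neurons plus glia. Because glia replace dead neurons, damaged tissue can look intact at low power, roughly halving V. After months the outline contracts further, probably as gliosis subsides.

NeuN marks neurons alone, so its gap is the quantity wanted. Outline that gap in every fourth section, starting randomly. Then d = 4 × 0.04 mm, and V(lesion) = 0.16 mm × ΣA.

These proportions rest on limited rat evidence, and laboratories disagree. Check them in hamsters by matching scans to adjacent sections stained each way.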